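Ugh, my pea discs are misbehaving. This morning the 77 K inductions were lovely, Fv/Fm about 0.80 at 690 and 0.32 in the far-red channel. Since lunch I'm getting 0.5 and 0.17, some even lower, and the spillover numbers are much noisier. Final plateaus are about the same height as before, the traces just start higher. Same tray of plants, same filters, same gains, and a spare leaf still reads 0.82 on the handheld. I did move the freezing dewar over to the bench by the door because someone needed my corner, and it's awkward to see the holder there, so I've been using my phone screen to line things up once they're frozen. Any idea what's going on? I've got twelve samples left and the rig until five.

It's almost certainly your phone screen, perhaps helped by light from the door. At 77 K, light still closes PSII centres, but they effectively can't reopen, so even dim exposure adds up. Part of the induction is over before you record, giving a higher start, the same plateau and less variable signal for estimating spillover. The handheld reading says your plants are fine.

Put the phone away and move back to your corner, or cover the dewar and holder with black cloth. Dark-adapt the discs for 20 to 30 minutes, align them before freezing, and add a tape stop so you can seat the holder by touch. Once they're frozen, avoid even a green safelight.

Before using your twelve, run two spare discs this way. If they read about 0.80, carry on. If they're still low, check for light leaking in or excitation coming on before recording starts.

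Any remaining samples that are unfrozen, or were frozen and kept dark, should be fine. Recut any that were lit while frozen, since thawing to reset them damages the tissue. Flag this afternoon's traces and exclude their Fo and Fv/Fm, though the slope of far-red against red may still be usable. Start dark-adapting replacements now so you can repeat the important ones before five.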